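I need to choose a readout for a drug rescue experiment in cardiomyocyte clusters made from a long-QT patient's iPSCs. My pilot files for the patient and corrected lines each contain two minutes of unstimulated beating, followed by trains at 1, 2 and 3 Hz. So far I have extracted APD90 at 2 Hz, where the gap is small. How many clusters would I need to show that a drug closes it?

Stimulated beats can start before late-diastolic voltage differences develop, which probably explains why pacing sometimes shrinks an APD gap. Fast trains also lose long-APD clusters, so re-estimate your gap first.

Compare spontaneous and 1 Hz APD90, correcting for two tests. If only spontaneous APD differs, check it at overlapping cycle lengths, and look for depolarised take-off and slower upstrokes. If it holds, use that readout. For 80% power at 5% significance, start from 16 × (SD/expected rescue)² clusters per group, increasing this for multiple endpoints and variation between differentiations.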